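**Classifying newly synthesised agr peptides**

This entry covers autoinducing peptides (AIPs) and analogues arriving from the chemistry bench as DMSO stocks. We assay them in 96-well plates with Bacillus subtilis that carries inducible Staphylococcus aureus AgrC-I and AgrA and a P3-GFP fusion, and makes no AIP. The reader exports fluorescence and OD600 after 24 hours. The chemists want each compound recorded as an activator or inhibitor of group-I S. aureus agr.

1. Test every compound against AIP-I as well as alone, even if it looks like an activator. Some peptides that inhibit in S. aureus stimulate this strain. AIP-III gives about seven tenths of the cognate response, so testing it alone would put it in the wrong class. Pilot the competing doses for your construct.

2. Include uninduced cells, induced cells with DMSO, and induced cells with saturating AIP-I. Express each as F, the blank-corrected fluorescence per OD600. These controls reveal your working range, which may be only twofold because AgrA has substantial activity without peptide.

3. If background is high, examine an AgrA-only strain and titrate the inducer. The strain shows how much signal arises without the receptor. Recheck growth and inhibitor responses at the new setting, since both may shift.

4. Run several known inhibitors alone, including AIP-II and AIP-III, to learn which ones stimulate your cells. Use AIP-II to demonstrate specificity, because AIP-III will probably lie closer to AIP-I than to DMSO.

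5. Compute activation as (F_compound − F_DMSO)/(F_AIP-I − F_DMSO). Retain negative values, which may reflect inverse agonism. Treat positive calls as provisional, because native inhibitors can score one half or more.

6. Read the two conditions together. Record a compound that raises F alone but lowers the AIP-I response as a partial agonist in B. subtilis. It may be an inhibitor in S. aureus.

7. Rank compounds using dilution series, because a single high dose can make quite different agonists look equal.

8. Confirm important calls in an S. aureus reporter before releasing them. B. subtilis carrying the entire agr operon cannot do this job, as it can also miss inhibition by AIP-III.

Most compounds keep their direction between hosts. The known exceptions are native AIPs and close analogues, but the evidence is limited and the cause is unproven. Never overwrite an established native classification with a Bacillus result.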